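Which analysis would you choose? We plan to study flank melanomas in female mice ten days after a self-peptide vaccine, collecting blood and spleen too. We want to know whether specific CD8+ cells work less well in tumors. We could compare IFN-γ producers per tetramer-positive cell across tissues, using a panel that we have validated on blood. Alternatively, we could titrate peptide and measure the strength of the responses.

Your first option carries a label validated in one environment into a more hostile one. If cells there display it poorly, they go uncounted despite the validation. A macrophage reporter in zebrafish retina works well in health, yet misses many apparent macrophages after injury, possibly because expression lags or falls.

Tetramer likewise undercounts in these tumors, probably because receptors are scarce or of low affinity. That loss can exceed the loss of IFN-γ producers, so your ratio could rank impaired tumor cells above blood cells.

Take the second option, because tetramer gives no dependable denominator here. Stimulate for five hours with tenfold dilutions from about 1 µg/mL, adding brefeldin A after the first hour. Strong peptide reveals the low-avidity cells. Normalise to each sample's top dose, confirm a plateau, and look for weaker tumor responses at intermediate doses. Compare IFN-γ brightness and CD107a among responders too, using spleen as a reference.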